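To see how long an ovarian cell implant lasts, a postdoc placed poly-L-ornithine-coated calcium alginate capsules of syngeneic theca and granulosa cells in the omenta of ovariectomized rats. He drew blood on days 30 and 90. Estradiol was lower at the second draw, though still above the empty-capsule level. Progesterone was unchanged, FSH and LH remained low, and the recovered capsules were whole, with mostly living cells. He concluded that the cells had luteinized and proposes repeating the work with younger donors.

Changing donors is premature, because the hormone pattern gives little support to luteinization, which should tend to push progesterone up. When only estradiol falls, the first suspect is the gel. Coated calcium capsules can lose estradiol output from approximately day 40-60, possibly by calcifying, while cells survive, fibrosis stays slight and the pituitary hormones remain suppressed.

He can begin with what he has. He should inspect the saved capsules for mineral and apply a von Kossa stain. He should also quantify retention as R = (T90 − C90)/(T30 − C30), with T the implanted rats' mean estradiol and C the empty-capsule mean on each day. The further R lies below one, the greater the loss.

Two blood draws cannot distinguish a sustained slide from fluctuation, so the repeat above all needs weekly estradiol through day 90, accompanied by progesterone, FSH and LH. The final month deserves full coverage because differences should be most evident there.

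I would keep the donors unchanged and vary only the gelling ion, using calcium in one group and strontium chloride in another. A preliminary run should establish a strontium concentration that gives sound capsules with viable, secreting cells. He also needs rats with their ovaries and ovariectomized controls carrying cell-free capsules matched to each ion, given strontium's own skeletal effects. He should collect early as well as late explants for staining, then compare R and within-rat slopes after day 40.

If only the calcium group mineralizes and loses estradiol, the gel is implicated. If strontium capsules fade too, or progesterone increases, then luteinization, poor oxygen delivery and cell death deserve attention.

This check matters because neither the remedy nor the mechanism is settled. Strontium can prevent deposits and decline, but support is sparse and gel stiffness might explain the benefit. Other labs' outcomes with calcium are inexplicably mixed, and uncoated subcutaneous beads can maintain estradiol for twelve weeks. His answer will apply only to these same-strain cells, this site and ninety days.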